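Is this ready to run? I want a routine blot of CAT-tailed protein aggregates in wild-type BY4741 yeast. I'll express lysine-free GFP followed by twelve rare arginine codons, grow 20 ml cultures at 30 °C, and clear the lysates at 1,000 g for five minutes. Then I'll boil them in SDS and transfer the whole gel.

People usually worry about pelleting the aggregates, but your spin is gentle enough.

I'd look instead at the assumption that a protein stripped of one capacity keeps all the rest. Its parts are often shared. A replication protein complex mutated to prevent ATP hydrolysis, for example, also loses ATP-stimulated DNA binding in stringent assays.

Your substitutions are meant to prevent ubiquitylation, but they also lower GFP's abundance, possibly through misfolding and degradation. Expect an empty aggregate region, which you might misread as showing that these cells cannot form aggregates.

Lysine removal permits tailing without ensuring visible aggregation, so change the construct first. Use HA-tagged, lysine-free Protein A ZZ, followed by a hammerhead ribozyme and in-frame GFP with no intervening stop. The evidence is qualitative and doesn't separate carrier from stall, so adopt both. Before the full run, check that stop-codon controls with and without lysines give comparable bands.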